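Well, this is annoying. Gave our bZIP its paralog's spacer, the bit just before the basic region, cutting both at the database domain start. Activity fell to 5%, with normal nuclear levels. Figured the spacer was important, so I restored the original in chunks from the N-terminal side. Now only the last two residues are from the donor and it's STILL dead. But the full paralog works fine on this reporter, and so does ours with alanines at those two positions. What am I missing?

You've probably made a bad junction. The alanines show that your original two residues aren't needed, but the donor pair can still be harmful beside your basic region.

Is either one arginine or lysine? If the paralog's basic run starts before the database boundary, you may have imported part of it as spacer, adding charge beside your DNA-binding element. Mark each whole run and align them at both ends, with a gap inside the shorter one.

Otherwise, consider the helix that forms on DNA binding, which alanine suits very well. Proline or glycine could break it, serine, threonine or aspartate could make it start in the wrong place, and charged or bulky residues could clash with neighbors that differ in the paralog. Also align both proteins on the basic region's conserved asparagine and arginine. If the annotated starts are offset, every chimera may have inherited a small insertion or deletion that your alanine mutant lacks.

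I'd remake the full swap, ending the donor segment just before its basic run and resuming at the start of yours, even if the length changes. If the runs match, cross over about seven residues upstream instead. Test this alongside a swap retaining just your own last two residues and the two single donor substitutions in your parent. If the swaps work fully, the spacer was interchangeable all along, and the singles should identify the offender. Extra charge is only a suspect until then.

If they stay dead, move the crossover into a stretch of the basic region that both proteins share, so the pair keeps its own neighbors, and use a gel shift to separate lost binding from lost activation. Your chunk series can't yet tell you about the rest of the spacer, because every construct carried the same junction.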